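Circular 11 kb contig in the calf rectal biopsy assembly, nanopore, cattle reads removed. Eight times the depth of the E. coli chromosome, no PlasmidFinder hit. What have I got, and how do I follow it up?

My first suspect is cattle satellite DNA that escaped filtering and collapsed into a circle. A real plasmid is next, since PlasmidFinder misses many from gut anaerobes, followed by a phage. The depth doesn't link it to E. coli, and cattle mitochondrial DNA is about 16 kb.

Make a self dot plot, BLAST it against nt and annotate it with Bakta. Tandem repeats with bovine hits mean you can discard it. Replication, mobilisation or capsid genes suggest a real element, which geNomad can help classify. Check for even coverage and reads spanning the join, though repeats can pass that test too.

If it's still unclear and the DNA was unamplified, call 6-methyladenine from the raw signal. Methylated GATC sites point to E. coli or another Dam-positive bacterium, while unmethylated ones fit cattle or a Dam-negative microbe.

If it looks real, confirm the circle by outward-facing PCR and screen E. coli isolates from that calf. If they are negative, matching other methylation motifs may identify the host.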